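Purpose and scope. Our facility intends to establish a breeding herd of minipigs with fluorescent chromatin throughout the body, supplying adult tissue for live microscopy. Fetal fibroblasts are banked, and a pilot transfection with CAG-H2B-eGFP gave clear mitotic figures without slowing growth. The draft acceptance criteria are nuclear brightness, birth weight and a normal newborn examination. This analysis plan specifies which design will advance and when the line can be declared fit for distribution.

Normal cell and newborn results do not predict lasting health in CAG-H2B-eGFP pigs, which can suffer severe neurodegeneration at three to five months, probably through histone fusion overload. We will therefore advance a promoterless IRES-H2B-eGFP knock-in in the ACTB 3′ untranslated region. Eligible colonies must be heterozygous, correct at both junctions and evenly labeled. Brightness will not determine rank, since roughly half the CAG signal suffices. Because no safe expression limit is established, distribution will require normal gait in both founders and offspring well after five months of age.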